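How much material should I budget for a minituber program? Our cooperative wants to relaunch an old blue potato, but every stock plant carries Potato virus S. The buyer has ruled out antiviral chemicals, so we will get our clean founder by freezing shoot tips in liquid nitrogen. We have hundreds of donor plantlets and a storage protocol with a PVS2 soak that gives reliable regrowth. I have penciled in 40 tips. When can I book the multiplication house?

Budget for about 300 tips, and lengthen the PVS2 soak until only 3–5% regrow after freezing. Your storage protocol probably protects infected cells along with the meristem, so it could leave you without a founder to multiply. Neither a brief soak nor a modest extension is likely to fix that.

Schedule a pilot first, freezing tips after 120, 135 and 150 minutes at 22°C. Choose the time by counting organized shoots, since many living tips never make one.

The main batch needs ln(0.05)/ln(1−y) tips for a 95% chance of at least one clean founder, where y is the regrowth fraction times the clean fraction. Assuming 4% regrowth and a quarter clean, y is 0.01, which gives about 300. These planning figures rest on very few plants, so keep donors for a repeat.

Test each regenerant by RT-qPCR at three months, then retest negatives after three months in the greenhouse. Multiplication therefore starts at least six months after the main freeze, and you should confirm the booking only after that second negative.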